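When weathered rock yields less extractable material than freshly crushed rock, a hasty reader concludes that no new minerals formed. But crushing probably creates reactive surfaces that inflate the starting value, so real products can vanish in the subtraction.

Similarly, immune cells in a collagen droplet with attractant added evenly throughout can still creep outward, possibly because collagen binds some and leaves a gradient. Subtracting this control understates their steering. Each supposed zero carries a signal of its own.

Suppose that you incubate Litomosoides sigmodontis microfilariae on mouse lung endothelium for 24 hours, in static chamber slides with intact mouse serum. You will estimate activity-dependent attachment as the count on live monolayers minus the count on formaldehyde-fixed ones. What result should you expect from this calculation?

This zero is also produced by an intervention, so whatever it adds will be deducted from your answer.

| Case | Preparation of control | Possible addition | Underestimated quantity |
|---|---|---|---|
| Rock | Crushing | Extractable material | New minerals |
| Droplet | Uniform attractant | Drift | Steering |
| Worms | Fixation | Stickiness | Active attachment |

The estimate could be negative, falsely suggesting that cell activity opposes attachment. With Brugia on umbilical vein cells, fixation can multiply binding by ten or more, through an unproven mechanism. Even there results differ between labs, so for your pairing it is a possibility to test.

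Count fixed wells as a surface experiment, and add an unfixed inactive arm. Apply titrated sodium azide for two hours at 37°C, then wash five times. Confirm motile worms and inactive, confluent cells initially and at 24 hours. A rise in fixed wells alone would implicate fixation, while the azide-to-live ratio addresses the need for activity.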